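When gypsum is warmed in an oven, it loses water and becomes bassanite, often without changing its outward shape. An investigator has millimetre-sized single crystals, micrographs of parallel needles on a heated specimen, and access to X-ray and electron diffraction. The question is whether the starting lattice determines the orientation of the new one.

Grind the gypsum to micrometre size first, heat it uncovered at 130 °C for an hour, and examine single grains by brief electron diffraction.

This follows because water is released throughout the volume but escapes only through surfaces. For width L, the water per unit surface scales as L³/L² = L. At 1–2 mm, enough apparently remains, despite ventilation, to dissolve gypsum and precipitate random bassanite. That interior dominates X-ray patterns, however aligned the surface looks. Reducing L eases escape and preserves orientation, giving single-crystal spots. Locating the unknown crossover requires a thickness series.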